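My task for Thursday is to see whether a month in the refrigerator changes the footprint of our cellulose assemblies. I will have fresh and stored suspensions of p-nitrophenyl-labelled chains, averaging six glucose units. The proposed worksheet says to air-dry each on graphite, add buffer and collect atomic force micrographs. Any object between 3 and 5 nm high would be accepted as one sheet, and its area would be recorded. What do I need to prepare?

The detail that stops me is a height filter used on graphite. After drying and rehydration, these chains give round, poorly tracked features there, roughly 4 nm high. The measurable sheets they give on mica are just as high. The filter would pass the very objects whose areas I cannot trust.

I need freshly cleaved mica for both suspensions. On Wednesday I will spread 60 µL at about 4 mg/mL over about 1 cm² and allow 16 hours of air-drying. After rinsing, I will image in tapping mode under 50 mM sodium acetate, pH 5.0. An isolated sheet will count only if its outline survives a second scan, and I will try less force first if it does not. My table will say that the areas describe dried, rehydrated sheets attached to mica.

My benchmate asks, "Can you be certain mica will work, if you can't explain the graphite?"

I tell her that mica does give measurable sheets with this material, although the explanation is still open. I cannot promise that those sheets represent everything in either tube. I will use mica and compare the bound sheets.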